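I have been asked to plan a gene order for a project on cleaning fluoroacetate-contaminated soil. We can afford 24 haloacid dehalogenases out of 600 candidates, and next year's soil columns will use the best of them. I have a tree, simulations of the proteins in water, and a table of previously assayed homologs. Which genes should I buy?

A quick order of the tightest pockets or one promising branch could leave good enzymes out, since neither feature separates defluorinators from the rest. In at least one homolog pair, even the C-terminal tail matters.

My first bet is a classifier trained on the assayed sequences, ends included. I'll pit it against nearest-homolog ranking on withheld clusters, with mutants kept beside their parents. Half the budget goes on diverse high and low scorers, assayed with controls. If the classifier wins and concentrates hits, it picks the other twelve. If neither ranking works, I'll buy for diversity.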